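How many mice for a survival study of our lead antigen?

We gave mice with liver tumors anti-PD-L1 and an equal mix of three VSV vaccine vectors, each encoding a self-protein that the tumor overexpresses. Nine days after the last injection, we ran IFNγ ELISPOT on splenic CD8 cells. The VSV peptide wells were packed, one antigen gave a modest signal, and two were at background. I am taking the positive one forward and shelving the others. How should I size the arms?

Hold off on the power calculation, because you don't yet know which arms you need. Day 9 suits the antiviral response, but CD8 responses to a VSV-encoded self-antigen can keep growing for weeks, when you would expect contraction. At a third of the full dose, a real antigen can be blank now and positive by day 30.

Give each vector alone at full dose, and make your selection about 30 days after the final injection. Harvest two control groups that same day: anti-PD-L1 alone, and an irrelevant-antigen vector with matching total dose and anti-PD-L1. Keep your plating density and add a lower one. Net spots per million are (stimulated − unstimulated spots) × 10^6 / CD8 cells plated. Advance whatever specifically exceeds the vector control.

Fix harvest dates beforehand and log deaths, since survivors can flatter the average. Evidence for this delay is narrow, so add a day 10 cohort to see whether your model shows it.

Then size the survival study against blockade alone, because an immunogenic antigen may add no protection.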